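A night in proteinase K ought to leave little of a bee brain section for antibodies to recognise. Still, microscopists who digest gel-embedded sections before swelling them can gain signal by staining again. Possibly the surviving targets become easier to reach, or pieces of the first antibody stay behind.

My other reading concerns half an hour in alkaline peroxide, used to quench tissue background. RNA probes already bound and built up with amplifiers come through well enough to yield countable spots. The chemistries differ, but each rough treatment leaves something readable in place.

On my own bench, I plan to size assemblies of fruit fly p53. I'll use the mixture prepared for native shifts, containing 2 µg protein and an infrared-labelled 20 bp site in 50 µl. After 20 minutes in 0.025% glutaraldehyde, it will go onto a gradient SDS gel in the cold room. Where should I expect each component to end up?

My reflex is to predict that a destructive step will strip everything away, which is just how retained signals get underestimated. Fixed protein could hold my duplex, much as the embedding gel holds fragments or tissue holds probes. If I assume that all the DNA runs at the front, I may never discover which assemblies carry it.

Human and mouse p53, mildly fixed, take short duplexes with them through cold SDS gels, even though duplex DNA reacts poorly with the fixative. Whether by bonding or trapping is unsettled, so dye on the fly oligomers is only a reasonable suspicion.

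I'll load fixed, unfixed and probe-only samples without heating, run at 4°C, and scan the whole gel before staining. Free probe may run off the end. If dye coincides with protein bands only in the fixed lane, I can read from that one gel how large each assembly is and which ones carry DNA.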